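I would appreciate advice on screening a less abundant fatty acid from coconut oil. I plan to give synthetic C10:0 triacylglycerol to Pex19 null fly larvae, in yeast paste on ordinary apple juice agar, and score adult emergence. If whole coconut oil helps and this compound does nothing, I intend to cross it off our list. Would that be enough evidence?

No, because the plates could be responsible. Their routine antifungal, nipagin, conceals rescue by synthetic C12:0 and C14:0 fats in these mutants while leaving coconut oil effective. Your C10:0 fat might be affected too.

In a single batch, rear mutants on plain, C10:0 and coconut oil pastes, each over agar with and without nipagin. Give healthy larvae identical treatments to spot harm. A C10:0 benefit seen only without the antifungal indicates masking. Leave the compound on your list until you have that comparison.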